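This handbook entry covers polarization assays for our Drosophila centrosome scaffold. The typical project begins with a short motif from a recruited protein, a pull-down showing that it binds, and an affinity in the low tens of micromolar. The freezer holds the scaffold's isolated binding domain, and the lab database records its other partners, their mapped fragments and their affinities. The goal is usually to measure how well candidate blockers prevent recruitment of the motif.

1. Search for partners sharing the site before ordering anything. Common key residues or sensitivity to the same interface mutation matter more than overall similarity.
2. Label the tightest one likely to stay soluble, using proven fragment boundaries. Order your own motif unlabeled. A weak motif gives little signal without excessive protein, and a dye can make it insoluble.
3. Check tracer solubility and measure Kd with the isolated domain, because larger assemblies can mask the site.
4. Use total protein equal to Kd plus half the total tracer concentration. This binds half the tracer, whereas excess protein makes blockers look weaker.
5. Add your unlabeled motif up to about twenty times its expected inhibition constant. Require a sigmoidal drop toward free-tracer polarization, which establishes competition and supplies the positive control. Fit the full equilibrium, since IC50 overstates the constant.
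6. Verify blockers by pull-down with the recruited protein, because the two partners may make different contacts.

Label your own motif directly if it then remains soluble and binds tightly, or if no competitor exists.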